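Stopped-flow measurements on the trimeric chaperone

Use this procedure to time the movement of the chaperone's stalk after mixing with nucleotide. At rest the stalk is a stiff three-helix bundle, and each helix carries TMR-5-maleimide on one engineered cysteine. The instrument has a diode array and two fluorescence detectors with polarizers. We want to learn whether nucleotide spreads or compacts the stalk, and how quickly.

Most people would follow the rhodamine dimer band at 520 nm and call a rise compaction. However, dyes on such short tethers must also be free to turn face to face. A stalk that spreads and softens can produce the same rise.

1. Prepare protein at 0.05 and 0.6 dye per subunit, so labeled trimers contain mostly one dye or mostly several.
2. Record anisotropy after mixing each preparation, using r = (I∥ − G·I⊥)/(I∥ + 2G·I⊥). Obtain G from the same detectors' intensity ratio under horizontal excitation. Neighboring dyes exchange energy (homo-FRET), which lowers r.
3. Require a flat sparse trace, because changes there indicate altered dye mobility or environment.
4. Measure both preparations' lifetimes with and without nucleotide. They should agree, since a shorter lifetime also increases r. Endpoint checks cannot clear a transient intermediate.
5. Read rising r in the heavy sample as spreading, and fit its polarized traces for the rate.
6. Keep A520/A554 as a state marker only. Its direction is hard to predict at a new site, so establish it with known conformations.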